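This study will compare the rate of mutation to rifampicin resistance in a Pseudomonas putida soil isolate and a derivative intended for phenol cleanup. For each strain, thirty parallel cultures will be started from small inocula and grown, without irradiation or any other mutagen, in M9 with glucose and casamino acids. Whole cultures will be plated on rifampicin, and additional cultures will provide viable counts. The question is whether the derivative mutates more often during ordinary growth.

Rifampicin counts in P. putida can mislead when mutagenesis is induced with 100 J/m² of UV-C, which obscures responses visible at 5 J/m². These cultures receive no UV, so there is no dose to conceal anything and no reason for a low-dose retest.

We will analyze the counts as a standard fluctuation test. For each strain, we will estimate mutations per culture by maximum likelihood under the Luria–Delbrück model, retaining jackpots, and divide by the final cell number. We will judge the difference from the ratio of the two rates and its 95% confidence interval.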